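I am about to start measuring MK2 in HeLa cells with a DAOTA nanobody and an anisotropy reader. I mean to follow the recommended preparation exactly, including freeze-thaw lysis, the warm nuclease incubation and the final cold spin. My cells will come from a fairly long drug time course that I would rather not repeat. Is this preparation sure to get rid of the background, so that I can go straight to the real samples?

Part of the anisotropy left in spun lysate can be removed: in HEK293T, the warm nuclease step lowers it enough to quantify MK2. The procedure also gives a working assay in HeLa, so it is the right starting point, but that does not guarantee the same drop there. Even in HEK293T, you shouldn't count on reaching the buffer value.

Spend one spare pellet first. Lyse 1.5 × 10^7 cells by three freeze-thaws in 300 µL PBS at pH 7.2, including 5 mM MgCl2, Triton X-100 and protease inhibitors. Chill 100 µL on ice. Incubate two other 100 µL portions for 1.5 hours at 37 °C, adding 1 µL UltraNuclease to just one. Centrifuge everything cold (4 °C, 20,000 × g, 20 minutes), then read an irrelevant DAOTA nanobody in each and in buffer.

Improvement confined to the enzyme tube points to nucleic acids, while equal improvement in both warm tubes points to the incubation. Once MK2 proves stable and a spike gives a usable window, set your limit in equally concentrated, treated, MK2-free lysate and process the time course.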